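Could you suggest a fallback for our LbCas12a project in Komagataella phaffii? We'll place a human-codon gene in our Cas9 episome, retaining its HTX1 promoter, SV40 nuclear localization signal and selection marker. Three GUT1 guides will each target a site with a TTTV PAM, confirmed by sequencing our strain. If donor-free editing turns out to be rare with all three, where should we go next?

People often suspect the wrong PAM after changing nucleases, but your confirmed sites suit this enzyme.

Less obvious is that the new protein will wear attachments picked for its predecessor. Their performance can depend on what they are attached to, so poor editing might condemn a useful enzyme when only the fusion needs changing.

That happens with MAD7, a relative of LbCas12a. In your yeast it usually edits very poorly with SV40 and much better with the host's Set7 signal, by a margin that depends strongly on the human codon version. Since the mechanism is unknown, I can only suspect the same of your enzyme.

Cross two or three LbCas12a coding sequences with the two signals, using one signal per construct and the same guide throughout. Count transformants, score 40–70 colonies each on glycerol, and sequence several poor growers. If Set7 helps, matched constructs should show it. Adopt the winning gene and signal together.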